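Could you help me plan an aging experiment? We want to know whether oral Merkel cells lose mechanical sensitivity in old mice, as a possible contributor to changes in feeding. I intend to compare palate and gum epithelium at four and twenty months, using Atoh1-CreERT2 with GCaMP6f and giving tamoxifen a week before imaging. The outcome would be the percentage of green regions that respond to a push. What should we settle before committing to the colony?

Settle what those green regions contain. In adult oral tissue, your driver can label mainly non-Merkel cells, and such cells also respond to pushing. An apparent age effect could reflect changes in ordinary epithelium or in which cells get labeled. A higher tamoxifen dose probably will not help.

1. Build the colony around VGLUT3-Cre with GCaMP6f, bearing in mind that some sensory neurons will also express it. In gums, restrict yourself to clustered cells, since most isolated ones lack the Merkel marker keratin 8 (K8).

2. Costain whole mounts for GFP and K8 at both sites and both ages. Divide the double-labeled count by all GFP cells for specificity, and by all K8 cells for coverage. Measure areas if outlines are unclear. Your comparison depends most on specificity being high in both groups. The Atoh1 evidence is narrow, and I would not assume either driver's performance in old mice. Your present line is fine if it passes.

3. Peel the epithelium after dispase at room temperature, using 1–1.5 hours for palate and 2–3 hours for gums. Take the flat palate behind the rugae. Mount each sheet basal side against the coverslip under 1.5–2% low-melting agarose, keeping its thickness near a millimeter for both ages.

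4. On an inverted scope, apply a flat probe for about a second at intervals of 45–90 seconds, stepping up the displacement.

5. Register each movie, remove blurred frames, and subtract background. Replace your regions with single cell bodies about 9–12 µm wide, and calculate (F − F0)/F0 against each cell's baseline, F0. Reject ragged patches and cells that stay bright.

6. End with 75 mM KCl, so that dead tissue is not mistaken for insensitive tissue. Almost all Merkel cells should respond. Only around a fifth may respond to compression even in healthy preparations, so allow for that when choosing animal numbers.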